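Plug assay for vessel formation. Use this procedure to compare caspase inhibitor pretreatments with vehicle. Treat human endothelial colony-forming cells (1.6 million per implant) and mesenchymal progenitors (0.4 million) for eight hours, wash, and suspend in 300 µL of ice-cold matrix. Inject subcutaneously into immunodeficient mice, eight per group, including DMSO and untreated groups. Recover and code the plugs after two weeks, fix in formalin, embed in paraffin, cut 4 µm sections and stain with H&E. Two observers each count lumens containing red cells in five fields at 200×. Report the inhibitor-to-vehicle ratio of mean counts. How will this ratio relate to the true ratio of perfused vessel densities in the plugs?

A 4 µm section samples very little of a 300 µL plug, and vessels are often denser near the edge than in the core, so cutting depth can change an individual count considerably. To bias the ratio, though, depth or field placement would have to differ systematically between groups, or treatment would have to redistribute vessels into regions you do not sample. The plugs start with the same volume and cell load and are coded before processing, so sampling position should mostly add scatter. That could obscure a small effect with eight mice per group, but is unlikely to create or reverse a large one.

Red cells in a lumen are also an imperfect marker of perfusion. Some working vessels empty during recovery, and pockets of haemorrhage can resemble vessels. Requiring a defined, lined lumen excludes most haemorrhage, while a similar fraction of missed vessels in each group cancels in the ratio, as does similar processing shrinkage. Cancellation would fail if pretreatment markedly changed vessel calibre or leakiness, but nothing here suggests that, and large changes would be visible in the sections.

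Finally, H&E cannot distinguish human vessels from ingrowing mouse vessels. That would matter if you claimed to count only vessels built by the implanted cells, for which you would need human-specific CD31 staining. Your stated quantity is perfused vessel density in the plug, so both kinds belong in the count.

Your inhibitor-to-vehicle ratio should therefore approximate the true ratio, with sampling error but no expected substantial bias in either direction. If pretreatment halves perfused vessel density, expect a value near 0.5, and if it does nothing, expect a value near 1. Cut at a consistent level and place the five fields by a fixed rule covering both edge and core.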